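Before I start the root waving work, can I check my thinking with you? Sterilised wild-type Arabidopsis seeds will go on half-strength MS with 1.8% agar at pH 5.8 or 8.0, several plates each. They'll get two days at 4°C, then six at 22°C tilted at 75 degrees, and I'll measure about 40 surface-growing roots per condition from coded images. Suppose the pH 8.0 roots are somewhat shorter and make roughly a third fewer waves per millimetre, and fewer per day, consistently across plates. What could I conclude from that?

Roots wave on a tilted plate because gravity keeps steering the tip against a surface it can't penetrate, so the pattern reflects gravitropism, touch and friction. That makes me wonder whether the two gels differ in firmness. Agar does weaken when autoclaved in acid, but that becomes substantial mainly around pH 5 and below. It is a largely neutral polymer, and at 1.8% both your media will set hard, with the roots staying on top. Any small remaining difference is unlikely to remove a third of the waves.

Could slower growth explain it? If roots traced the same path more slowly, you'd see fewer waves per day but the same number per millimetre. If they kept their rhythm while elongating less, you'd see more per millimetre. You have fewer on both counts, so the waving itself has changed.

With coded images and agreement across plates, you could conclude that pH 8.0 medium modestly reduces elongation and suppresses waving, giving longer waves that form less often. I'd go ahead as planned.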